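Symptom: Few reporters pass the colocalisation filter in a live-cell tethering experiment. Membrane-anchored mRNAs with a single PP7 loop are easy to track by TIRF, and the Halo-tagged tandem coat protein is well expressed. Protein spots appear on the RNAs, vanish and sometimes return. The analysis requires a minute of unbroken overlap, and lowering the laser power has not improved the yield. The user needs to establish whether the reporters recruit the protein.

Likely cause: The filter expects stable binding. Nanomolar affinity in vitro does not guarantee that in cells, where this protein typically leaves after a few seconds and others replace it. Functional reporters therefore fail.

Remedy: Replace the filter with a test for one qualifying visit.

1. Apply about 100 nM far-red Halo ligand.
2. Capture protein (500 ms) and RNA (300 ms) every 2 s for 5 min.
3. Accept any mRNA with at least one 8 s colocalisation, using cells that contain more than 15 mRNAs.

Expect around half to pass with one loop, more with extra loops and almost none without loops. These values do not describe time spent bound. Do not rescue long tracks by bridging gaps, as this merges separate molecules.

Confirmation: Time individual visits using about 1 nM ligand, frames at most about 0.3 s apart and no 8 s cutoff. Dissociation is supported when the RNA stays visible, dwell barely depends on laser power and a weaker loop reduces it. Dwell is poorly characterised for other fusions and cell types, so repeat this check for each.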